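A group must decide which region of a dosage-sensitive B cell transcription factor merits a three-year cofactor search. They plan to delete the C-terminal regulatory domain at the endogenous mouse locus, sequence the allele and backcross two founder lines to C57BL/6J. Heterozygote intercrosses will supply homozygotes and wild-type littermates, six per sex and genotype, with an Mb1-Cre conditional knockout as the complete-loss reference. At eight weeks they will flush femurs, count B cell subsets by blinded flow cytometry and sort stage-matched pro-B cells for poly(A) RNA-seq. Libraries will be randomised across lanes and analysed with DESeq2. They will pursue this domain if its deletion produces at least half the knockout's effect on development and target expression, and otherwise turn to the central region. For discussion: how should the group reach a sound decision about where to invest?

The decision rests on whether the deletion's effect measures what the domain does, so I would work through what else could produce it. Off-target edits are an unlikely explanation with two backcrossed founder lines and littermate controls. Shifts in cell composition could distort expression data, but sorting stage-matched pro-B cells largely addresses that. The germline deletion acts earlier and more widely than Mb1-Cre, which makes the comparison approximate, although probably adequate for a large effect within the B lineage.

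The amount of remaining protein is more troubling. Removing a C-terminal domain can alter folding, turnover or nuclear retention, and steady-state abundance scales with lifetime. As a rough illustration, shortening the half-life from four hours to one would leave a quarter of the normal protein at the same synthesis rate. For a dosage-sensitive factor, even a twofold fall can leave target sites underoccupied and impair development. The deletion could thus reach half the knockout's effect without the domain recruiting any cofactor. Conversely, a stabilised truncation could compensate for weaker activity and wrongly send the group to the central region.

Nothing planned separates these possibilities. Sequencing confirms the allele, and RNA-seq would reveal transcript loss, but normal messenger RNA says little about protein stability. Both founder lines would share the problem, and the knockout shows only the consequence of having no protein. Checking abundance would take weeks, against three years for the search.

I would keep the design and add one condition before applying the threshold: quantify nuclear factor in stage-matched mutant and wild-type pro-B cells, using an antibody against a retained region and the knockout as the negative control. If levels are comparable, the group can reasonably follow its rule. If they differ substantially, it should defer the choice until the two proteins have been compared at matched levels. I cannot say whether this truncation will change abundance, but I am confident that leaving it unmeasured risks investing in the wrong region.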